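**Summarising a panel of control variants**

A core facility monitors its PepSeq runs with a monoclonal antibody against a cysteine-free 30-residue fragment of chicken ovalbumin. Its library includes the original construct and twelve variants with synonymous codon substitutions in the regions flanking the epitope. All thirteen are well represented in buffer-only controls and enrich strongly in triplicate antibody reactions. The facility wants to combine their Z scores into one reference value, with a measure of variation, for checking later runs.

Before pooling variants, ask whether they display different peptides. When flanking amino acids change, an intact epitope does not guarantee an equivalent score. An introduced lone cysteine tends to lower PepSeq enrichment, and other replacements can push it considerably in either direction. Pooling such variants would confuse sequence effects with technical variation.

Here the substitutions are synonymous. Every construct encodes the same peptide, so no cysteine has been introduced and the epitope's amino acid context is unchanged. The ordinary approach of treating the constructs as repeated measurements of one peptide is appropriate.

Average the three Z scores for each construct, then calculate the mean and standard deviation of those thirteen averages. Report the mean as the reference value and the standard deviation as the variation among encodings. Record agreement between replicate reactions separately, because constructs in one tube share the same handling. If one encoding stands apart, inspect its counts and read assignment.

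Apply the same calculation to subsequent runs at the same antibody concentration, and set acceptance limits once enough runs have accumulated to show normal variation between them.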